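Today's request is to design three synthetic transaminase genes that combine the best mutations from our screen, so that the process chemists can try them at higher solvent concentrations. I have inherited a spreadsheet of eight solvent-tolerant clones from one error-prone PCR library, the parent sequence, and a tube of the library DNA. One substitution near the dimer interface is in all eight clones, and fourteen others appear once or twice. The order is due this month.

The standard design would put the most frequent substitution in all three genes and drop most of the rare ones. That treats frequency as evidence of benefit, although I have no idea what the frequencies were before screening. A small impurity in the template can become most of a library through a bottleneck, and subsequent errors make its descendants look unrelated. I could build every gene around a passenger while discarding the useful changes.

Before ordering, I will transform some library DNA, select only for the plasmid, and sequence four random colonies. The chance of seeing a variant of frequency f in n clones is 1 − (1 − f)^n, or about 94% here if half the library has it. That will expose dominant background, though it cannot establish rarity.

If the interface change appears, I will shortlist from the other fourteen, favoring neighboring positions and similar chemistry. Either way, I will assay it and the candidates individually in a purified, sequence-checked parent clone. Candidates that fail alone get another test alongside the interface change, since background can still matter. Those measurements will decide the three designs.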